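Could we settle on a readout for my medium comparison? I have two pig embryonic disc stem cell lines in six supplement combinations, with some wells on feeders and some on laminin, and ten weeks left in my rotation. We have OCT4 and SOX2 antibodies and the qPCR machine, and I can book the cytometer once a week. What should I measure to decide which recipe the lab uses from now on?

Use the percentage of pig cells positive for both OCT4 and SOX2 by flow after five passages. It reveals differentiated subpopulations that qPCR averages away.

1. Spend two weeks validating the stain, using a fixable viability dye and differentiated pig cells as negatives. Assuming mouse feeders, exclude them with a mouse-specific surface antibody, checked on each cell type alone, or they'll drag those scores down.

2. In weeks three to five, screen all six recipes in both lines against your current medium. Seed equally, count at every split, and stain at the same interval after passage. Compare recipes only within a substrate, and use the lab's usual one if wells are limiting. Fix samples to batch them for your booking.

3. In weeks six to nine, repeat the best two and the control in three independent runs. Check NANOG by qPCR, three germ layer differentiation in embryoid bodies, and chromosome counts (38). That leaves a week spare.

Agree on the rule beforehand. I'd require at least 85 to 90% double-positive cells in both lines, with no downward trend, then rank by cumulative yield of those cells. Ties go to the cheaper recipe, and if nothing beats the current medium, keep it.

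If a finalist omits the WNT inhibitor, check it on both substrates before the lab adopts it. Feeders probably supply WNT, so cattle ESCs can need the inhibitor on feeders yet keep their markers without it for several feeder-free passages. Evidence is mixed, and pig cells may need it on both.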